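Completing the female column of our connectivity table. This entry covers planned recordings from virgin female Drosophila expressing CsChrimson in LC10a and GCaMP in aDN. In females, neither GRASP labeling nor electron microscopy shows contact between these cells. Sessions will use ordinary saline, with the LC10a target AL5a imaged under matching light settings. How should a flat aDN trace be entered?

Enter it as agreeing with the absence of a connection, and keep the normal saline protocol. Silence is misleading where anatomy supports an excitatory input, as in males, whose aDN response is masked by inhibition until picrotoxin and CGP54626 are applied. Females lack that contact and give no evoked response even with those drugs.

1. Confirm each fly's sex and keep male recordings out of the dataset, because this wiring differs between the sexes.
2. Provide food containing 1 mM all-trans-retinal, which CsChrimson needs to respond to light.
3. Check AL5a first. It responds strongly without drugs, so a failure there calls for fixing the stimulation or preparation.
4. Record the aDN dendrites through repeated light trains, checking that they stay in focus, since drift can distort a trace.
5. Align the traces to light onset, so that unrelated fluctuations are not scored as responses.
6. If AL5a responds and aDN stays flat, physiology and anatomy agree. Write "no contact, no evoked response" and move to the next pair.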